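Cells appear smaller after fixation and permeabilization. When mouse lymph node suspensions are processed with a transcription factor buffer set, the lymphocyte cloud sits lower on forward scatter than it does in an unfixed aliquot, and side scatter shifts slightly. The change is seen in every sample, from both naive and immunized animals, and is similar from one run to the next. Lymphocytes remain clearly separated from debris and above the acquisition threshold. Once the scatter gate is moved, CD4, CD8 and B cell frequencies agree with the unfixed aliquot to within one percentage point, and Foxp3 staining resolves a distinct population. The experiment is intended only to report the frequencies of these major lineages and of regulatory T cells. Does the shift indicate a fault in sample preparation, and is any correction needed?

No, the shift does not indicate a fault, and moving the scatter gate is the only correction needed. Transcription factor buffers fix proteins and extract membrane lipids, which changes both cell volume and refractive index. Lower forward scatter with a small change in side scatter is the normal result.

The checks that matter have already been passed. The effect is consistent across animals and runs, lymphocytes remain above the threshold and separate from debris, and lineage frequencies match the unfixed aliquot, which argues against any meaningful selective loss. A distinct Foxp3 population shows that permeabilization is working.

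Save a template with the scatter gate drawn on fixed cells, and keep the fixation time and temperature the same between runs. Forward scatter gain can be raised to make the plot easier to read, but this is optional. If a viability dye is included, it should be a fixable one applied before fixation, because dead cells are harder to recognize by scatter afterwards. The existing data can be reported as they stand, with regulatory T cells given as a percentage of CD4 T cells.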